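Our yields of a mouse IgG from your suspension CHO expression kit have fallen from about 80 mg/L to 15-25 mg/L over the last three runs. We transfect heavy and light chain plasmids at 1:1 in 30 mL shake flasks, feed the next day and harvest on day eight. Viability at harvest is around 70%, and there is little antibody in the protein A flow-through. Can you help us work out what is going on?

My best bet is that the cells have drifted or been stressed, followed by a problem with the DNA or transfection reagent. The nearly empty flow-through argues against poor capture, and 70% viability on day eight is not alarming by itself. Start by checking what changed three runs ago, especially a plasmid prep, reagent lot or incubator.

For the cells, high passage number or overgrowth can cut yield while viability still looks good. Thaw an early vial, allow at least three passages, and transfect at the manual's density with viability above 95%. Keep them below about 20 passages and test for mycoplasma.

If either plasmid was reprepped, check its concentration, supercoiling and whole sequence, because one poor chain limits the whole antibody. Replace doubtful DNA with an endotoxin-free prep. Keep the 1:1 ratio for now, since it worked before.

Reagent that has aged or been accidentally frozen is next. Try a fresh lot, check the feed and any enhancer for expiry, and follow the complexing time closely, as some CHO reagents allow only a few minutes. Also verify temperature, CO2, humidity and shaking independently. Typical starting conditions are 37°C, 8% CO2 and about 125 rpm on a 19 mm orbit in vented 125 mL flasks.

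The quickest check is to measure IgG in any saved harvest by ELISA or biolayer interferometry. If it is still near 80 mg/L, the loss is in washing or elution, so use fresh resin and buffers. Mouse IgG1 in particular can leak off protein A during washes, and protein G holds it better.

Otherwise, run four flasks: current and fresh cells, each with your plasmids and a known good antibody control. Compare titers on day four or five. Recovery with fresh cells implicates the culture, while good yields only from the control implicate your DNA. If all four are low, suspect the reagents or incubator, and send us the lot numbers, passage history and growth curves so we can investigate.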